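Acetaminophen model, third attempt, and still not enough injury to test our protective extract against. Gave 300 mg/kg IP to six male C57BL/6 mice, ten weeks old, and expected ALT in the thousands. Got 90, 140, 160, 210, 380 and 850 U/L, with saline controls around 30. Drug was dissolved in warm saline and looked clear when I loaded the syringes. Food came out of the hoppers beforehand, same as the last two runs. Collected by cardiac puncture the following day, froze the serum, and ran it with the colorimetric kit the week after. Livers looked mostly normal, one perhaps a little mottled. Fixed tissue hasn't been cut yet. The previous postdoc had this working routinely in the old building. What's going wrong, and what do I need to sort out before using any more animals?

My best bet is an incomplete or mistimed fast, leaving enough liver glutathione to blunt the dose. Empty hoppers still leave crumbs and edible bedding, and the new building may use corncob. Move mice to clean cages with non-nutritive bedding and water for 12 to 16 hours overnight, as your protocol allows, and dose early in the light phase. Ask the postdoc about the old bedding, diet, timing and supplier. Substrain matters too, as 6J is less susceptible than 6N.

Next is underdosing, because acetaminophen can crystallize as syringes cool. Make it fresh at 15 mg/mL, keep it near 37°C, and draw each 20 mL/kg dose immediately before injecting. Avoid DMSO, including for your extract, because it inhibits bioactivation.

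The assay could also read low, since freezing costs ALT activity and colorimetric kits saturate early. Before using more animals, cut the fixed livers and rerun serum at 1:10 and 1:50 with a positive control. Extensive centrilobular necrosis would implicate the measurement, while little necrosis, which I expect from their appearance, confirms weak injury.

Then pilot 300 and 400 mg/kg in three or four properly fasted mice each, with approval and close monitoring, measuring fresh ALT at 6 and 24 hours. Test the extract once you consistently get thousands. If injury stays weak, check liver glutathione at dosing time and CYP2E1.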